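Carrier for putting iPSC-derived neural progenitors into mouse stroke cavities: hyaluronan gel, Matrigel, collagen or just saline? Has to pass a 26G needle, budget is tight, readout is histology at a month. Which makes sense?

I'd use a thiolated hyaluronan gel, ideally with gelatin for attachment. It passes a 26G needle before setting, is well established in stroke cavities, and costs little per mouse if you batch surgeries.

Start with 100,000 cells in about 5 µL, injected at 0.5 to 1 µL per minute a week after stroke, and wait five minutes before withdrawing. Do a mock injection first to learn your working time.

If that's too expensive, use neutralized collagen I at 1 to 2 mg/mL, kept cold. Matrigel supports survival well, but its growth factors muddy repair readouts. Saline is better suited to injections beside the cavity.

For human cells, use immunodeficient mice or continuous immunosuppression, since no carrier prevents rejection.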